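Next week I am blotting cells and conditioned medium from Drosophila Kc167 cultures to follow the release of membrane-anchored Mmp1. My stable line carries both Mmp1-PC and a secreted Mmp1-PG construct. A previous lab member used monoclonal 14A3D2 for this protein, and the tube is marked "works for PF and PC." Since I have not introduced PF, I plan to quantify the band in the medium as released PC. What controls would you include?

Start by translating both inserts and checking them against the full sequence used to raise 14A3D2. You will find that PG encodes the same protein as PF, as does PD. Your secreted construct therefore contains the whole immunogen, and trusting the names on the tube would make you count it as released PC.

PC reacts because its tail begins like that of PF, for roughly 30 residues after the hemopexin domain. PJ lacks this stretch and goes undetected, so the epitope probably lies there, despite the antibody's anti-hemopexin listing.

Express PC and PG in separate cultures, with empty vector in a third to reveal endogenous Mmp1. Tag both, trying the PC tag immediately before its GPI signal. Probe lysate and medium with 14A3D2 and an anti-tag antibody from a different host, using two fluorescence channels.

Expect PG in medium, about 9 kDa below its cellular form. PC should remain mainly in lysate, with a weak, smaller released band that may require enrichment. In your double line, measure PC release through a tag unique to PC.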